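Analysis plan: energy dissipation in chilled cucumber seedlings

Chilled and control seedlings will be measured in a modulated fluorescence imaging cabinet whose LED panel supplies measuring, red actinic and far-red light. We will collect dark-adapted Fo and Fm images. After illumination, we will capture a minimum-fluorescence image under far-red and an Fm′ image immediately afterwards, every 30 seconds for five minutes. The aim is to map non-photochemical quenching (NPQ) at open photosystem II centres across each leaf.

The natural first move is to divide the Fo image by the Fo′ image. That assumes identical measuring light in both, yet an integrated far-red source can increase it. Since the images differ only slightly, a tiny increase could erase much of the mapped quenching. Whether this cabinet behaves that way is unknown, so we will test it.

We will image an inert fluorescent sheet at the experimental settings, with far-red on and off, and use a non-fluorescent target to check for offsets. Every far-red frame will be divided by the on/off ratio. Photosystem I background will then be removed from all frames, trying 20%, 30% and 40% of Fo.

Maps will show (Fo/Fo′ − 1) × Fm/Fo. Software-generated Fo′ will be rejected, because deriving it from Fm′ presupposes equal quenching in open and closed centres.

For validation, we will fit Fm/F′ − 1 against Fm/Fm′ − 1 within each leaf region, where F′ is the reopened signal less than a second before the pulse. The slope should reproduce the directly calculated open-to-closed NPQ ratio.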